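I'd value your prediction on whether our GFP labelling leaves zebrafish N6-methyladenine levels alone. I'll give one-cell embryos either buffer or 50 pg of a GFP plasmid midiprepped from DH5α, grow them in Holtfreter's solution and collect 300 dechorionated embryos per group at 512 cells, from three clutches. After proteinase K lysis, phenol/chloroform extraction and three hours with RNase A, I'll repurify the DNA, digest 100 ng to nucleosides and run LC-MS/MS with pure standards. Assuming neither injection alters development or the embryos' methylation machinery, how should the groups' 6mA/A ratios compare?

Let's follow every methylated adenine that could reach the detector, starting in the needle. DH5α is Dam-positive, so the plasmid carries 6mA on both strands of nearly every GATC. At roughly one site per 256 base pairs, about 1.5% of its adenines are methylated.

Now we put 50 pg into an embryo. By 512 cells, at roughly 3 pg per nucleus plus mitochondrial DNA, the embryo has about 2 ng of its own DNA. The plasmid is therefore around 2.5% of the total, and multiplying by 1.5% gives roughly 400 ppm of added 6mA/A.

Where could we lose it? Less than three hours have passed, so much of it should survive. Joining into concatemers keeps the methyl groups, and replication leaves them on the original strands. Dechorionation doesn't remove internal DNA, phenol/chloroform recovers plasmid alongside chromosomes, and RNase spares it. Once we digest to nucleosides, its origin is erased. Even 10% survival leaves roughly 40 ppm, which is substantial beside vertebrate backgrounds that are often a few to tens of ppm, although early embryo values are disputed.

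What else could contribute? Bacteria from the water and DNA in the enzymes can add 6mA, but dechorionation reduces the former and both should affect the groups similarly. They raise the baseline without cancelling the plasmid's contribution. RNA-derived m6A has a different mass from the deoxynucleoside.

So we should expect a clearly higher ratio in the plasmid group, by up to a few hundred ppm and plausibly severalfold or more, even with embryonic methylation unchanged. To test the labelling itself, we should prepare the plasmid from a dam-negative strain and confirm by LC-MS/MS that it lacks 6mA. Spiking the original plasmid into control lysate at 50 pg per embryo would show how much signal simple carryover can produce.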